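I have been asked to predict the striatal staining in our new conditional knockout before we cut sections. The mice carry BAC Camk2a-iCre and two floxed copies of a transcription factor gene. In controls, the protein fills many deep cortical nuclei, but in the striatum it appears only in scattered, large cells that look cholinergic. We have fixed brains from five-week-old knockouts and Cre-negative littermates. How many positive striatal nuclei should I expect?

A nuclear stain in a conditional knockout reflects each cell's whole history of Cre exposure, because excision is permanent. This driver is known for targeting projection neurons, but it also recombines in roughly 80% of striatal cholinergic interneurons. They make up under 2% of striatal neurons, so they are easily overlooked among labeled spiny neurons. I therefore cannot predict an unchanged count, even if they lack adult CaMKIIα staining. If my allele deletes efficiently, I should expect about 80–90% fewer positive nuclei.

Here is what I need to do.

1. I will confirm the exact driver in our colony records, since independently made Camk2a lines can differ.
2. I will co-stain controls for the protein and choline acetyltransferase (ChAT). The fraction of protein-positive cells with ChAT is f. I will also note what fraction of ChAT cells contain the protein.
3. I will cross the driver to a Cre reporter and measure r, the fraction of ChAT cells that are labeled.
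4. I will estimate the knockout-to-control ratio as 1 − f × r, assuming other expressing cells are spared and old protein has cleared. With f near 1 and r near 0.8, a fifth remains.
5. I will count positive nuclei per square millimeter in matched sections from both genotypes. My locus may recombine more or less readily than the reporter.
6. I will count ChAT cells separately. Protein loss at normal ChAT density means deletion in surviving neurons, while lower density suggests cell loss or marker downregulation.

The 80% figure has narrow support, limited to rostral dorsal striatum in young mice, so my own r takes priority. If both cortex and interneurons lose the protein, I must also warn the lab that either could account for a phenotype.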